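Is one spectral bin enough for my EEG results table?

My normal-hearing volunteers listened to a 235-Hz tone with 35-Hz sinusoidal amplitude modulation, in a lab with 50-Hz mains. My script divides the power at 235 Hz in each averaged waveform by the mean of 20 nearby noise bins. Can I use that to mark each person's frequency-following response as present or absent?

Best answer: Check 270 Hz too. Your tone has sidebands at 235 ± 35 Hz, and a healthy listener can respond detectably at a sideband without passing at the carrier. Leave out 200 Hz because it is a mains harmonic.

For everyone, compute your ratio at 235 and 270 Hz, keeping mains and other responses out of the noise bins. Count a response if either exceeds 4.05, the cutoff corrected for two tests. Otherwise report "not detected." The gain is probably small and is poorly established, so note how many pass only at 270 Hz.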